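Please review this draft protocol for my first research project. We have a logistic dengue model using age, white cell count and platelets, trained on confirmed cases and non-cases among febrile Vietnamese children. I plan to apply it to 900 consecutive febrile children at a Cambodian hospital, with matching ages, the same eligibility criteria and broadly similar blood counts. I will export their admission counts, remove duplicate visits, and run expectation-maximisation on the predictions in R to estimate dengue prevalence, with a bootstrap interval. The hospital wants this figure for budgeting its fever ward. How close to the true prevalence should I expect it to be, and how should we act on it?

Let's write down what expectation-maximisation assumes. It treats the Cambodian children as a mixture of dengue cases and non-cases, each resembling its Vietnamese counterpart, with only the proportions changed. A different prevalence is therefore fine. Matching ages and eligibility removes some obvious differences, consecutive enrolment limits selection, and 900 children should keep sampling error to several percentage points if the model discriminates reasonably.

But who are the non-cases? They are whatever else causes fever locally. Malaria, typhoid, scrub typhus and other viral infections can lower platelets or white counts, and we have no assurance that their shares match between hospitals. Day of illness at presentation also shifts the counts in dengue itself. Broadly similar blood counts overall cannot settle this, because less dengue plus more dengue-like illness can produce much the same distribution.

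We can size the problem with a hypothetical threshold version of the model. Suppose it flags 80% of cases and 20% of non-cases in Vietnam. If Cambodian prevalence is 20%, but local illnesses raise the false-positive rate to 30%, it flags 40% of children. Correcting with the Vietnamese rates gives (40 − 20)/(80 − 20), or 33%. Expectation-maximisation uses the full scores but has the same weakness, and the bootstrap would simply put a tidy interval around the biased answer.

So we cannot promise closeness. An error of ten points or more is plausible, in either direction, and the exported counts cannot rule it out. That is too much risk for a budget figure. We should test a random sample of about 200 eligible children with PCR or NS1 plus IgM, using stored sera if representative, or otherwise recruiting across the seasons. At 20% prevalence that gives roughly ±6 points. We budget from that measured range and treat the model's figure as provisional.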